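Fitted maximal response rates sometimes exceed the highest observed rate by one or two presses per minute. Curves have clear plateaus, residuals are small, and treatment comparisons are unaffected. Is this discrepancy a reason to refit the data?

No, that is normal, and I'd keep the fits. The fitted maximum of a sigmoid is an asymptote, which the curve approaches without reaching, so it can sit slightly above every observed rate. With clear plateaus, small residuals and unchanged treatment comparisons, one or two presses per minute is of no consequence.

I wouldn't cap the parameter at the highest observed rate. That value is itself noisy, and forcing the curve beneath it can bias the slope and threshold.

Refitting would only be worthwhile if a future curve failed to level off, or gave a maximum that was implausibly high or very poorly estimated. For these data, call the value the "fitted asymptotic maximum" in your methods, use the same definition across treatments and carry on with the analysis.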